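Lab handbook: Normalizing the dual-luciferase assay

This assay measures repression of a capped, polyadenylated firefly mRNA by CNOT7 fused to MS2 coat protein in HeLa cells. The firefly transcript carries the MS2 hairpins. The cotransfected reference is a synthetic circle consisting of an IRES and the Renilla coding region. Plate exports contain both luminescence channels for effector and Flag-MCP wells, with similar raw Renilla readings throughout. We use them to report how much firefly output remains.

1. Check which RNA binds the fusion, because CNOT7 can strongly repress a circle when tethered to it, even without a tail to remove. Here the circle has no hairpins and its signal is steady, so it serves as an ordinary reference.
2. Divide firefly by Renilla in each well, because this corrects for differences in delivery and cell number.
3. Divide the mean effector ratio by the mean Flag-MCP ratio, because the neutral fusion defines unrepressed output. Report this value as the fraction remaining, with no further correction.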